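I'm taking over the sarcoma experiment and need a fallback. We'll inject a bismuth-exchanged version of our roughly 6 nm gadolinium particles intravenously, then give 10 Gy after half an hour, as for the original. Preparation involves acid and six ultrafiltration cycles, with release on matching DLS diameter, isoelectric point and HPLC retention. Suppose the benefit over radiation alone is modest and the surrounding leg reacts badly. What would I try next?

Before adjusting doses, I should notice that I'm treating a processed copy as its original in a size range where small differences count. Renal excretion drops off abruptly there. Trim the small end from a distribution and the remainder can linger, although it scatters light almost exactly as before, because big particles supply most of the signal.

Our preparation probably does some such trimming. If so, at half an hour I'd be sensitizing the whole perfused leg along with the sarcoma. I might call bismuth unselective when I had simply been early. Finding peak tumor uptake at that time wouldn't reassure me, since blood could be high too.

None of our release tests tells me the two versions clear alike. I'll run them side by side by Taylor dispersion, looking for the 1–2 nm that DLS can hide. I need animals regardless: three or more per particle at 0.5, 1, 4 and 24 hours and a week, at treatment dose, with both metals measured in blood, tumor, leg muscle, skin and clearance organs. If blood empties between samples, I'll add points. The repeat irradiation goes where blood and leg are low and the sarcoma remains high.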